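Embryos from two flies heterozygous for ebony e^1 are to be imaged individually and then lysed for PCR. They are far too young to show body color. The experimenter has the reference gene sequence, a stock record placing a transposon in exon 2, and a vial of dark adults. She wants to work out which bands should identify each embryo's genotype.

The insertion's position comes from a record, and dark adults do not confirm it. Each chromosome yields a product set by the DNA actually between the primers.

Let the wild-type length be L. An insertion of length I gives L + I, or no product. Yet e^1 can give roughly L across this site. All three genotypes then share one band, so the heterozygous half and homozygous mutant quarter are miscalled. A transposon primer leaves that band in place, so homozygotes at best resemble heterozygotes.

Laboratories' findings vary, so amplify the site from the dark adults first. A band at L disqualifies the assay.

A real deletion of length D gives L − D. For e^11, D is about 500 bp, making it the better loss-of-function choice. Map it with overlapping amplicons, sequence the shortened product, and flank both breakpoints. With L = 1,000, expect 1,000 bp for wild type, 500 bp for mutants, and both for heterozygotes. Shorter products compete better, so test known heterozygous embryos. Verify loss by western blot, since e^11 lacks detectable protein despite elevated mRNA.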